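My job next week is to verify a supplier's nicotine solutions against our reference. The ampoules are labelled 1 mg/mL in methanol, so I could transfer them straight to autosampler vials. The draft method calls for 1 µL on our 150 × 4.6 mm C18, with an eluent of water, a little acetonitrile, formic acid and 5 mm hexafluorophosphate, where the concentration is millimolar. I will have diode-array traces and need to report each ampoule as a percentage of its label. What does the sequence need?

At 5 mM hexafluorophosphate, a single microlitre of 1 mg/mL nicotine in methanol gives distorted peaks, and the distortion changes between runs. I would normally ignore an injection below 0.1% of the void volume, but that habit fails for exactly the conditions in this draft.

Nobody has settled why. Low salt might stabilize different conformers of nicotine, or the sample might overload the limited counterion, helped by its strong, salt-free solvent. I can choose a fix without knowing.

I have three that work. I could use mobile phase as the sample solvent, which keeps peaks reproducible even at larger volumes, though the upper limit is unknown. My ampoules already contain methanol, however. I could use 20 mM ammonium hexafluorophosphate in the aqueous component, with 0.1% formic acid throughout and 5% acetonitrile at 25 °C, and get a good peak at a retention factor of about 6. Or I could inject 0.5 µL, which removes the distortion and variability but halves the load. I can spare the signal, so that suits me best.

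First I will inject my most concentrated methanolic standard several times at 0.5 µL and overlay the traces. I need to look at their shapes, since similar areas alone would not show that the peaks are sound. Then I will repeat this with the same mass of nicotine dissolved in mobile phase.

If both sets are well formed and steady, I can continue. If only the mobile phase set is, I would switch diluent where possible, but for these ampoules I will move to 20 mM salt. If neither is, methanol is not the whole explanation, although more salt or less volume is still what I should try first. Any adjustment means doing the overlays again.

I am writing 0.5 µL into the sequence for both reference and ampoules, with the overlays ahead of them.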